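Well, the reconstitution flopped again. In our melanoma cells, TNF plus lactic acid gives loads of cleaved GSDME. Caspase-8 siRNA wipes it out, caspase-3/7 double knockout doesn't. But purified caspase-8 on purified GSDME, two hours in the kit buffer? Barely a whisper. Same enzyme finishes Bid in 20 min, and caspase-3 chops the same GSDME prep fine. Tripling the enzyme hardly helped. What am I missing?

My best bet is pH. Lactic acid acidifies cells, while kit buffers sit near pH 7.4. Caspase-8 cuts GSDME weakly there but appears to do much better around 6.5, and rapid Bid cleavage doesn't show that the buffer suits GSDME.

To check, run your pair at pH 7.4, 7.0 and 6.5 in 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, adjusted at 37 °C. Sample at 0, 30 and 120 minutes, with Bid and enzyme-free controls. Z-VAD should abolish the fragment, as should GSDME D270A, since caspase-8 shares caspase-3's site.

Then measure pH in your treated cells and match it. If acidity is responsible, 5 mM ammonium chloride should reduce cellular cleavage, and HCl should mimic lactic acid while 20 mM sodium lactate should not. Acidity can also promote caspase-8 activation, so only the purified reaction isolates the cleavage step.

If pH doesn't help, immunopurify tagged GSDME from untreated and treated double knockout cells, with caspase-8 knocked down. Wash gently or with 500 mM salt, then add caspase-8. Better cleavage of treated GSDME that survives high salt suggests a modification to map by mass spectrometry and test by mutation. Losing it suggests a partner. DTT could erase an oxidative change, so isolate without reductant and compare 0.5 with 10 mM.

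Failing that, pull down native caspase-8 complexes from treated cells, since your enzyme probably lacks the prodomain and partners such as FADD and cFLIP. Also test D270A in cells. Continued cleavage would mean another site and justify a protease inhibitor panel.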